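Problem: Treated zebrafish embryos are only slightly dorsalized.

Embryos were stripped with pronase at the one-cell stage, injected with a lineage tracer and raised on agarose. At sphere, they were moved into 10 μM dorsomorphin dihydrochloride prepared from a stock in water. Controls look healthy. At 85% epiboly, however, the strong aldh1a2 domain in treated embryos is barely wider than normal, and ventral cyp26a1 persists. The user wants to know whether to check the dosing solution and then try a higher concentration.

Go ahead with those usual checks. A weak response can arise when this salt is applied to embryos still in their chorions, according to one laboratory's unquantified report. These embryos lost their chorions before injection, hours ahead of dosing, so that explanation is excluded.

1. Prepare a fresh 10 mM stock in water, using the molecular weight stated for the dihydrochloride. Store aliquots at −80°C.
2. Line dishes with a thin layer of 1% agarose in E3, or pre-equilibrate the agarose with the treatment solution. A thick, untreated bed dilutes the drug.
3. Prepare and inject embryos as before, including spares. Keep them submerged, handle them with a wide, fire-polished glass pipette, and discard any that are torn.
4. Add 5 μL of stock to 5 mL of E3 to make 10 μM. Put the same volume of water in the control dish.
5. Transfer about 30 embryos per dish between sphere and dome, at 4–4.3 hours, bringing as little medium along as possible.
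6. Keep the dishes dark at 28°C until 85% epiboly, judging the stage by morphology.
7. Fix most of the embryos in 4% paraformaldehyde overnight at 4°C, then wash them and store them in methanol until staining. Let the rest develop so that you can look for elongation at early somite stages and tail defects at one day.
8. Check whether strong aldh1a2 staining extends towards the ventral midline and whether ventral cyp26a1 is absent. Staining for cyp26a1 in the margin and anterior neurectoderm does not indicate failure.
9. If the response is still weak, run a small series of higher concentrations alongside 10 μM and water, using one clutch.

Choose the lowest concentration that gives clear, moderate dorsalization. Complete loss of ventral fates is not the expected outcome, and off-target effects become more likely as the dose rises.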